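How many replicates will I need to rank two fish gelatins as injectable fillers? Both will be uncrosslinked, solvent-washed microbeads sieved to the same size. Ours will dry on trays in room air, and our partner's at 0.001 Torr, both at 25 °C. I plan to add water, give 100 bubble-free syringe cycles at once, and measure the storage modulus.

Bead size would be the obvious source of unfairness, but the sieving covers that. What remains is that two materials reach a quick test by different preparation routes. When preparation changes the speed of liquid uptake, a test that starts on contact partly measures who got a head start, and replication only makes that bias more precise.

Our partner's beads would be the late starters. Unheated high vacuum slows wetting and shear gelation in porcine gelatin beads, for an unknown molecular reason. I can only suspect it in fish gelatin, but we could reject the better material.

Before fixing the replicate count, I'll ask for both to be air-dried for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. If the vacuum must stay, I'll run three immediate mixes and three after an hour in water for each powder. Should resting stiffen the vacuum-dried one, both get the hour, and I'll size the experiment from the scatter among rested samples.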